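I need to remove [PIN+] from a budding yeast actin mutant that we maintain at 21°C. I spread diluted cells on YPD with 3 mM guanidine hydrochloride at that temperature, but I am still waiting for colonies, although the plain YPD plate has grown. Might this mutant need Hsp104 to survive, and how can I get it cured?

Even wild type can stall on 3 mM guanidine at that temperature, despite tolerating it at 30°C, so this doesn't show Hsp104 dependence. Use the warmest temperature your mutant permits. There, spot dilutions of mutant and parent on 0, 0.5, 1, 2 and 3 mM, because streaks understate inhibition. Allow extra time, and select the highest dose consistently yielding single colonies. Passage on it, then verify prion loss off the drug against untreated cells, since no effective cold dose is established. If none allows both growth and curing, express dominant-negative Hsp104 transiently.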